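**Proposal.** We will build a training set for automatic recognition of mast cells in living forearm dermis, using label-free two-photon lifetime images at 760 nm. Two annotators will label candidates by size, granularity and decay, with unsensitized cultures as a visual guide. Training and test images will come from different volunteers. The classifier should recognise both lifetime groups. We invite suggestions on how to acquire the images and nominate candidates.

**Review.** The usual objection, leakage between training and test data, is met by your use of separate volunteers.

I am more concerned with nomination, because whatever fails there never reaches an annotator. Criteria borrowed from familiar examples tend to shut out the true cases that least resemble them. Plant gene annotation offers a warning: pruning whole branches of a function catalogue because their headings were defined for animals also removes processes that plants really have.

Your familiar examples are cultures, which would teach annotators that long-lifetime cells are bright. If faint objects are then treated as background, the classifier will probably learn to ignore much of that group. It could still score well, since the test labels would share the omission.

Please state in the proposal that the culture order reverses in living dermis, where short-lifetime cells are about 2.5 to 2.7 times brighter. The cause is unknown, and sensitized cultures reproduce too little of the difference to serve for calibration. Set exposure and nomination thresholds from long-lifetime cells in a depth-matched skin pilot, budgeting nearly threefold more exposure at fixed, safe power. Have annotators inspect collagen gaps for faint, round cells about 10 µm across. Before freezing the labels, rescan some fields for longer at a lower threshold, and loosen the nomination rule if the long-lifetime fraction increases.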